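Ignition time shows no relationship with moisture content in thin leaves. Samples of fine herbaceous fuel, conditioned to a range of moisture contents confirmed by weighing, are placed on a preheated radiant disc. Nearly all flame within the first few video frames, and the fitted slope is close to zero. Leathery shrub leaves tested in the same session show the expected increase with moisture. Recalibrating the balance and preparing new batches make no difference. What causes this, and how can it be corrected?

The disc is most likely too hot for such fine fuel. Thin leaves dry and ignite almost instantly on contact, so any moisture effect is squeezed into a few frames and lost in the uncertainty of placing them. More replicates or faster filming alone are unlikely to help. Thicker shrub leaves heat slowly enough for the effect to show.

Hold the samples on wire mesh about 1 cm above the disc, or reduce the heat flux with a power controller. A reasonable starting point is 370 to 400 °C at the empty mesh, or 25 to 30 kW/m² if you measure flux. The right height depends on your heater, so adjust it until the driest samples take clearly longer to ignite than to place and the wettest still flame. Delays of a few seconds are enough. Use a fixed pilot flame if gentler heating gives only smouldering. Keep height, dry mass and packing constant, and film at 25 frames per second or more, timing from the moment of exposure.

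Try five samples each of the driest and wettest material first. If they separate, rerun the series, including shrub leaves at the same setting. If they don't, check whether dry tips are catching first or samples are drying while they wait, as fine leaves change within minutes. Equilibrate them in sealed containers, open each just before testing, and widen the moisture range if it is narrow.

If the apparatus cannot be adjusted, measure ignition probability or spread rate in small fuel beds lit with a standard source. Report the existing times as too short to resolve a moisture effect.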